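A microscopist naturally assumes that an unstained cell lacks the protein. Yet the copper pump ATP7A is visible in patient cells mainly when gathered in the Golgi compartment. A normal amount, spread thinly, can look like none.

Likewise, a physiologist may take zero seconds on a rotating rod to mean that an injured rat cannot hold on, although many simply decline to try. Seeing the protein requires concentration, and seeing the ability requires cooperation.

**Exercise**

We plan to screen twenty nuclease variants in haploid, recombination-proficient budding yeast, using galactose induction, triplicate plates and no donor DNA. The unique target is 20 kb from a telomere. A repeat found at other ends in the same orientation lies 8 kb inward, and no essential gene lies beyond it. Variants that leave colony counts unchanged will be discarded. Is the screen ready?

**Solution**

The screen recognises an activity only through a further outcome. Anything that interrupts the route to that outcome turns a positive into a negative. Cutting is our protein or motor ability, and inability to survive the break is our concentration or cooperation. If cells can replace the severed end, we will discard good variants.

In fission yeast, a break near a dispensable end can heal in nearly every cell. Degradation travels about 19 kb inward to a repeat, which recombines to gain a new end, and the target disappears. That efficiency cannot be assumed in budding yeast, but the similar layout calls for a pilot first.

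Compare active and inactive enzymes, measuring both colony counts and cutting during the first hours, by quantitative PCR across the target normalised to an uncut locus. Efficient cutting with normal plating would disqualify survival as the readout. In that case, use an internal site with essential genes on both sides and no nearby flanking direct repeats, or validate an assay for loss of a marker beyond the cut.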